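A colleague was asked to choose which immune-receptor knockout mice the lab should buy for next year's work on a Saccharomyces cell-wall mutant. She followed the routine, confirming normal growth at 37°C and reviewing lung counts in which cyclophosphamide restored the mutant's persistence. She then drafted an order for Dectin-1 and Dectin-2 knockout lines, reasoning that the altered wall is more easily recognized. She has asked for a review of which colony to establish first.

Most people would first stain the wall for exposed glucan and mannan, then pick the matching receptor. That assumes the rescue was immune, which these data have not established. Mice approach 38°C every night, and a wall mutant can fail there despite growing well at 37°C. Cyclophosphamide can cool mice by about 1°C, so even a rescue confined to the mutant could be thermal. In that case, neither colony might explain anything.

Hold the order. Grow the parent, mutant and complemented strains at their usual temperature and at verified temperatures of 36, 37, 38 and 39°C, in liquid and on agar. Across at least three runs, look for a falling mutant-to-parent growth rate ratio. Record day and night core temperatures under drug and vehicle.

If relative growth and viability stay constant over that range, proceed with choosing a receptor. Otherwise, warm treated mice to control temperatures and see whether rescue survives before buying. Support for thermal rescue is still indirect, and heat and immunity may both contribute.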